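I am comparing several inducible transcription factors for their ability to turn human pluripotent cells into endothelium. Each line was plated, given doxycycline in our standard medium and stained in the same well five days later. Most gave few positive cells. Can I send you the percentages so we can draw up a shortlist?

First retest every factor, since skipping a passage or using an unsuitable medium can hide a good one. Induce in LaSR basal, mTeSR and plain DMEM/F12, holding growth factors constant. For each medium, compare undisturbed wells with cells replated on day 2 at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. Replating can raise SOX17's VE-cadherin score roughly tenfold, while medium alone can triple ETV2 conversion. Evidence for replating comes mostly from one line, so let your paired wells decide. Then make the shortlist.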